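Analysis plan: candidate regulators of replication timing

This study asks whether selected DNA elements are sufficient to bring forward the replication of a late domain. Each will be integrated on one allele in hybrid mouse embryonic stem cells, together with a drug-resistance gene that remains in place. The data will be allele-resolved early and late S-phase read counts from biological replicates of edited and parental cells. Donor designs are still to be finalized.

The resistance gene will be a short, terminated transcript driven by human PGK, with the species confirmed by sequence. The customary mouse PGK can advance a late domain unaided, imitating or hiding an element's effect. Human PGK rarely does so unless it drives a long transcript, so the cassette will face away from long genes.

We will report edited-minus-homolog log2(early/late) in 50-kb bins, less the parental difference. Because direct evidence comparing these promoters is narrow, candidates will be interpreted only if a marker-only insertion at our site stays within replicate variation.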